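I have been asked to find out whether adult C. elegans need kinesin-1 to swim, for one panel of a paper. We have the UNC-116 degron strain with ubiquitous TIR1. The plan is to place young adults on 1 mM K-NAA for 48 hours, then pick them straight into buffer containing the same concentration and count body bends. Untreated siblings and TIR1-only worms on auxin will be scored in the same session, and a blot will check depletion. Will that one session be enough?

My first thought is whether a single score could mislead me. It can when worms get a pulse of auxin and are then left to recover. Kinesin-1 comes back slowly, and swimming that looks fine at removal can fail over the next day while crawling improves. If I were making a claim about reversibility, I would need to follow the protein and both behaviours through washout.

But these animals stay on auxin for two days, right through the assay. There is no recovery period, and I am not using the score as a baseline for anything later. Swimming failure does lag protein loss by hours, but 48 hours allows ample time for that. One endpoint after long, continuous exposure is enough to show that a protein is needed.

The planned controls cover the rest. Untreated siblings account for age and any slight swimming deficit in the strain itself, and the TIR1-only worms account for auxin.

I will run the single session as written. If the band is depleted and the treated worms swim clearly worse than both controls, I will conclude that adults need kinesin-1 for normal swimming.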